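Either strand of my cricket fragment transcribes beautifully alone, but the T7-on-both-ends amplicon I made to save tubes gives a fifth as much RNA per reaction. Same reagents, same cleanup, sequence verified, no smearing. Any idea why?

My best bet is the promoter layout. Two T7 promoters facing each other can cut yield severalfold in vitro, probably because the opposing polymerases get in each other's way.

First rule out the cleanup, since duplex can bind or elute poorly under conditions meant for single strands. Run equal fractions of crude and cleaned product on a gel. If the crude is strong, switch to sodium acetate and isopropanol precipitation.

If the crude is weak too, transcribe the strands separately, mix equally, heat to 95°C and cool slowly. Putting both single-promoter templates in one tube should also avoid the interference, but check the yield in a small reaction first.

If you keep the amplicon, check that each promoter ends in GGG and has five or six spare bases upstream, then try 1 µg of template per 20 µl for four to six hours.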